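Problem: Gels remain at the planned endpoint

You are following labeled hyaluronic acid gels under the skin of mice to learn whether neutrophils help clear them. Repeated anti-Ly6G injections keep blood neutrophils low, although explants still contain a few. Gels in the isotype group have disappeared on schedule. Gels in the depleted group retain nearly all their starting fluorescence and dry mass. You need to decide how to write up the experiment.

Report that the result supports a role for neutrophils in clearance. Leftover cells confuse interpretation when degradation continues despite depletion, since a few may generate sufficient oxidant. That outcome calls for disabling the oxidative burst and following ablation with recovery. Here degradation stalled, so the survivors plainly did not sustain it.

Normalize signals to their early baseline, compare the groups, and include the explant counts. Give the depleted group's half-life as longer than the observation period. Other cells may still participate alongside neutrophils.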